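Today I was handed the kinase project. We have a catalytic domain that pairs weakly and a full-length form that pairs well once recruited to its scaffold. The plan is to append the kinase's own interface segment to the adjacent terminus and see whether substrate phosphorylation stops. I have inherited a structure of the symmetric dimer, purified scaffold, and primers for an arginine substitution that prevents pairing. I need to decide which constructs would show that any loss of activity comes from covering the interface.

Those primers make a mutant tail tempting, but would it be inert? In the dimer, the arginine appears on both partners. On a tail it appears once, opposite an undamaged surface, and the tether keeps it close.

I can estimate the uncapped fraction as 1/(1 + C/K), with C the tail's effective concentration and K its dissociation constant when untethered. Suppose C is 10 mM and the arginine shifts K from 10 µM to 1 mM. About 90% stays capped. Both fusions would look dead, and I would wrongly blame the fusion itself.

My instinct says the scaffold will help the real partner push a weak tail off. But the tail imitates that partner, so whatever improves the site for one could improve it for both. I need a control that loses the binding pattern altogether.

First, I will use the structure to choose a flexible linker that lets the segment dock in its native orientation. Six residues is a starting guess.

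Second, I will scramble the segment, preserving composition and linker while putting the key contacts out of register. If we can pay for just one control, this is it. The arginine tail counts only as a weakened competitor until it proves inert.

Third, I will assay unfused, native-tail and scrambled proteins at equal concentrations, using full-length kinase, scaffold and our final buffer. Passing with the isolated domain would not validate a control here. Any change of form, activator or buffer means checking again.

Fourth, I will accept specificity if the native tail inhibits and the scramble behaves like unfused kinase. An inhibitory arginine tail would suggest leftover binding. An inhibitory scramble would call for another scramble and a linker-only fusion, to separate accidental binding from fusion damage.

The precedent is a single protein, with residual binding inferred, so my own comparison has to decide. Even a clean block will only implicate the surface, which might also contact the scaffold.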